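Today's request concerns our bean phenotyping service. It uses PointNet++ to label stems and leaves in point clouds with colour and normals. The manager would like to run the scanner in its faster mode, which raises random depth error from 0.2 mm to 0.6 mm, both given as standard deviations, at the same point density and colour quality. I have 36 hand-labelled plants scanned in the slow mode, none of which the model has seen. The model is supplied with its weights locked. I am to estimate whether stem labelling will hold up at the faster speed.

My first thought is to add noise matching the scanner and score the result. Is there any reason to go much larger?

There would be if I were training on these 36 plants. With so few examples, a network can overfit, probably by remembering positions, and realistic jitter may barely help. Provided colour and clean normals remain available, it is then worth trying noise up to a tenth of plant height and beyond. But these weights are locked. Nothing will be learned from my clouds, so nothing can be memorised. My noise serves only to imitate an instrument, and the instrument should set its size.

1. I will run the model on the original clouds and record stem F1 for each plant.
2. I will calculate the extra noise needed. Independent variances add, so its standard deviation is √(0.6² − 0.2²), or about 0.57 mm.
3. I will displace each point along its viewing direction by a Gaussian draw of that size, before any rescaling, keeping its colour and label.
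4. I will pass the altered clouds through the service's usual preprocessing. That includes estimating normals again, because real fast scans would have normals derived from noisier points.
5. I will repeat this with several seeds and average the scores within each plant.
6. I will report the mean paired change in stem F1 with a confidence interval, treating plants as the independent units, and compare it with a tolerable loss agreed beforehand with the manager.

Independent Gaussian errors may miss artefacts at leaf edges, so I will also ask for a few plants to be scanned in both modes and compare their labels directly. If both checks show an acceptable loss, I will recommend the faster mode.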